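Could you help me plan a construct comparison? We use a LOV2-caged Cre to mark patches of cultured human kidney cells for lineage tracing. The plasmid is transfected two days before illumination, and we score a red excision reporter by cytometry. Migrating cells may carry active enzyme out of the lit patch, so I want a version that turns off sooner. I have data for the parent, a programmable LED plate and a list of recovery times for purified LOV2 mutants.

Plan on most of the work being a search for a mutant that still stays off. Recovery mutations, fast or slow, often raise dark activity, and two days of irreversible excision could mark cells all over your dish. Choosing the shortest time on your list ignores this.

1. Build several candidates, such as T418S, V416T and N425Q/I427V.

2. Transfect them alongside the parent, and give each a lit and a foil-wrapped plate with identical culture times. Discard those with substantial dark conversion or no light response. This step matters most.

3. Measure the ceiling with prolonged illumination, since cells lacking plasmid cannot convert. Hold the temperature constant, including under the LEDs, because warming can change recombination severalfold. Report the dark fraction, and separately report induction as (light − dark)/(ceiling − dark).

4. Give survivors pulse periods of 10 and 60 seconds, illuminated for 10–50% of each period. Faster reversion produces a deficit that closes as gaps shorten. A persistent deficit suggests a weaker enzyme.

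5. Model the active fraction as dp/dt = kon(1 − p) − koff·p. Make kon proportional to intensity, roughly one per second in bright light. Assuming saturated DNA sites, set R to R0 times the binomial probability that at least x of four subunits are active. Fit induction = 1 − exp(−∫R dt), giving each variant its own koff and R0. This model omits leak, so use it only for tight variants.

6. Repeat for x from one to four, and confirm that the parent deactivates in tens of seconds. Absolute rates depend heavily on x, so quote mutant-to-parent ratios. An order-of-magnitude gain in the purified domain may become only about twofold.

This advice rests on a single fusion in yeast, and experience elsewhere is mixed. Repeat the dark comparison in independent transfections to learn whether it holds in your cells.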